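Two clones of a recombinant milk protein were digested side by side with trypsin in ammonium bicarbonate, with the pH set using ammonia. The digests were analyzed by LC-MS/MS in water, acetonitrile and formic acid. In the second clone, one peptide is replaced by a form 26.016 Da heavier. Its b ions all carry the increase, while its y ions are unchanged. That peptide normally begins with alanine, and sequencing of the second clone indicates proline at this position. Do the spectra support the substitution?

Most people would first subtract the residue masses, and here that is right. A peptide's mass is the sum of its residues plus water, so replacing alanine with proline adds 97.053 − 71.037 = 26.016 Da. Every b ion contains the first residue and therefore shifts, while the y fragments lack it. The same pattern can arise when peptides meet triethylamine, whose acetaldehyde impurity condenses with N-termini. These digests were adjusted with ammonia and met no trialkylamine, so that contribution drops out and no scavenging is needed. Report the substitution as supported.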